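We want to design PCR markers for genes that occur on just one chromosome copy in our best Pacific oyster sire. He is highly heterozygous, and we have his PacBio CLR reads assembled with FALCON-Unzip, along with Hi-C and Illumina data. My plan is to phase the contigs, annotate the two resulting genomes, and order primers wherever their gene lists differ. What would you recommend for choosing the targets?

Those two genomes arise when FALCON-Phase aligns haplotigs to primary contigs, cuts them into blocks and sorts the blocks using Hi-C. By default, unaligned haplotig ends are discarded, potentially removing tens of megabases, including your targets. Edit placement so that every placed haplotig runs from zero to its full length. Run Merqury before and after, on both phases together, and check that missing heterozygous k-mers barely increase. Choose targets by aligning unzip-style haplotigs to the phased primaries, since pseudohaplotypes fill gaps with primary sequence. Confirm each with depth and breakpoint-spanning reads before ordering primers.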